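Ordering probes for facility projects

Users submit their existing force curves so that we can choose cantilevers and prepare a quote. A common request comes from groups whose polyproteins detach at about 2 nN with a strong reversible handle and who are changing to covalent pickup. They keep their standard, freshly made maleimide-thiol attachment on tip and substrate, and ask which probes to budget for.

1. Quote for their current probes, because covalent pickup will probably lower the peak force. Repeated reversible pulls are thought to toughen maleimide anchors by triggering ring hydrolysis. A covalent tether gets one pull, with its rings still closed and weaker.

2. Book a pilot before any bulk order, since support for this expectation is slim and the drop has no established size.

3. If they need the full 2 nN, budget for retaining the reversible handle or validating hydrolyzed anchors at both ends. A stiffer probe cannot strengthen an anchor.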